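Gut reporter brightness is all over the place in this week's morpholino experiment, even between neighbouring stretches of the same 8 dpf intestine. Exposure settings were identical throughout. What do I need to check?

First check whether the variation follows gut anatomy, because it could be real regional knockdown. If the morpholino was gavaged or in the water, uptake should be greatest in the lysosome-rich enterocytes of the mid-intestine, so that stretch could respond while its neighbours don't.

Image about ten each of untreated, control oligo and targeted siblings, and plot intensity from bulb to vent. A consistent dip only in the targeted group suggests knockdown. The same pattern in every group suggests normal regional expression, while random, sharp-edged patches in controls suggest transgene silencing. For that, use a better-expressing family and compare each fish before and after treatment.

Next, look at a non-transgenic sibling. Food, bile and enterocyte lysosomes autofluoresce, often in several channels. Fast larvae overnight and measure only the gut wall. If your oligo carries fluorescein, it will also show in the GFP channel, so switch to an untagged version.

Then move one larva across the field and remount it. Brightness that stays with the field position means uneven illumination and needs flat-field correction. Changes on remounting suggest depth, folds or overlying pigment, so mount consistently on one side and use summed z-stacks without saturated pixels.

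You can probably rescue this week's images by subtracting background and comparing matching segments between groups, counting each fish once. Confirm any regional knockdown by staining for the target.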